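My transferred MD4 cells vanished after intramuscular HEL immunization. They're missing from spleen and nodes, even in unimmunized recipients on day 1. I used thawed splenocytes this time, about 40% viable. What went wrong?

The thawed cells most likely never engrafted. At 40% viability, many survivors are already dying, and their absence from unimmunized mice on day 1 rules out the immunization.

Repeat with fresh, negatively enriched MD4 B cells, giving about one million intravenously, and check a spleen on day 1 before immunizing the rest.

- Stain the input for HEL binding, IgMa and your congenic marker to exclude a mistyped donor or staining problem.
- If fresh cells also vanish, cotransfer dye-labeled wild-type cells. Losing both points to the injection.
- If you must use frozen cells, thaw quickly into warm medium with DNase, rest for an hour and remove dead cells. Aim for over 80% viability and dose by live HEL-binding B cells.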